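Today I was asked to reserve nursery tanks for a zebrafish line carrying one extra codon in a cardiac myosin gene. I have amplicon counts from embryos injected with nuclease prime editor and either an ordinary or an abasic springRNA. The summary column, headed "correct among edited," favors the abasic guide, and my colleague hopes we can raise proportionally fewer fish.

My tank estimate depends on how common the right allele is overall, so I need to recalculate each embryo as exact reads over total reads. The spacer removes scaffold-containing products, which improves that summary column by shrinking its denominator. In embryos, unlike human cultures, it brings no detectable gain in exact alleles. I won't cut the booking on that basis. To save space, I'll propose piloting a pegRNA with about 13 nt of homology, which should give several times the yield. I'll still have to measure transmission in offspring.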